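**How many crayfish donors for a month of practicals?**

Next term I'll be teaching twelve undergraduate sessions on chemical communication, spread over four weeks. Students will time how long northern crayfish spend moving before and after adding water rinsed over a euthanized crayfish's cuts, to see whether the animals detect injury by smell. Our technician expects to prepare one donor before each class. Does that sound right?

Three donors could supply all twelve classes. The usual worry is that freezing spoils the cue, yet this rinse still makes northern crayfish less active after about a month at −20°C. Pool it, freeze one tube per class immediately, and dilute each thawed tube to one donor per 1–10 L.

Labs have had varying success, so rehearse before term with month-old rinse at your classroom dose, equally diluted fresh rinse and water. If the thawed rinse does as well as fresh and better than water, teach from frozen tubes.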